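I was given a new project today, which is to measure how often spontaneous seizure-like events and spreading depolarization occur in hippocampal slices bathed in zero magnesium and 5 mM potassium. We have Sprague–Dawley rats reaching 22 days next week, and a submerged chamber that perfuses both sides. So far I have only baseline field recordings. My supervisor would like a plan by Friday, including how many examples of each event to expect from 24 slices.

My instinct says that tissue this young will give plenty of both, but I should forecast from species and chamber. Submerged rat slices yield little or no spreading depolarization (SD), even at this age and with our perfusion. About three quarters should show seizure-like events, so I will forecast around eighteen slices, make that the primary outcome, and log any SD as an exception.

If we really need spontaneous SD on this rig, I must order mice. I could then expect it in about 80% of slices, provided I keep the lower flow, without which I would get nearer 20%. Staying with rats would mean a true interface chamber or focal potassium.

I will record CA3 for sixty minutes at 32°C and 5–7 mL/min. The opening bursts look alike, so I will identify SD by its large DC shift and slowly travelling optical front.

Since these rates come mostly from one lab, I want mouse positive controls anyway. Should all 24 rat slices lack SD, my 95% upper bound will be about 3/24, or 12.5%, before allowing for clustering by animal.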